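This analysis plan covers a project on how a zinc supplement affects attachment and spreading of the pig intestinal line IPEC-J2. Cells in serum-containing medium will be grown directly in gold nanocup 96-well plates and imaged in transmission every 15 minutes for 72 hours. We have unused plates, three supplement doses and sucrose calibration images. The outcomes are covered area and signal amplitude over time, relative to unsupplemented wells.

We will start with a polyethyleneimine (PEI) coat at 100 µg/mL and 20,000 cells per well. The sensor detects only material near the gold, so relying on serum for adhesion, or seeding 10,000 cells or fewer, risks a weak, patchy signal. The positively charged film helps cells attach and spread.

These settings come from Caco-2, and results elsewhere are mixed. A pilot will therefore compare PEI with bare gold, poly-L-lysine and collagen IV, and vary dose and cell number. If PEI helps, we will adopt the lowest concentration giving a saturated, reproducible signal with healthy cells.

All coated wells, including blanks, will receive 50 µL for two hours at 37°C, followed by two sterile water washes to remove toxic free polymer. Baselines will be recorded afterwards in warm, dose-matched medium. In the channel most responsive to sucrose, we will subtract mean cell-free background from each pixel. Crystal violet will verify final coverage. Because PEI might mask an attachment effect, each zinc dose will also have a few uncoated wells.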